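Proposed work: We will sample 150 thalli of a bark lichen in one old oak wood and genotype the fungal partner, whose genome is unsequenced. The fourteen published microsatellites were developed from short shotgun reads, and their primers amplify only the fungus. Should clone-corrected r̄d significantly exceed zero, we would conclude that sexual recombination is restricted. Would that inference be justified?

Review: Algal DNA is the customary concern with lichens, but the fungus-specific primers dispose of it.

My concern is that fourteen labels are taken to mean fourteen separate sources of evidence, when their locations are unknown. Variables drawn unwittingly from one source covary, and a randomisation test cannot tell this from the effect under study. Here, markers sharing a piece of chromosome would enter each spore together and raise r̄d. A freely recombining lichen could then be described as largely vegetative.

This panel may be sound, but published markers do sometimes coincide. In *Lecanosticta acicola*, MD11 is contained in MD1 and MD6 overlaps MD10.

Lacking an assembly, the applicants should run `pair.ia` on provisionally clone-corrected data and cross-tabulate the alleles of any outstanding pairs. A constant size difference would suggest one repeat scored twice. They should keep one marker per suspect pair, redefine genotypes, clone-correct afresh and retest. Since association alone cannot prove linkage, this should be presented as a sensitivity analysis, with restricted recombination proposed only if the signal withstands it.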